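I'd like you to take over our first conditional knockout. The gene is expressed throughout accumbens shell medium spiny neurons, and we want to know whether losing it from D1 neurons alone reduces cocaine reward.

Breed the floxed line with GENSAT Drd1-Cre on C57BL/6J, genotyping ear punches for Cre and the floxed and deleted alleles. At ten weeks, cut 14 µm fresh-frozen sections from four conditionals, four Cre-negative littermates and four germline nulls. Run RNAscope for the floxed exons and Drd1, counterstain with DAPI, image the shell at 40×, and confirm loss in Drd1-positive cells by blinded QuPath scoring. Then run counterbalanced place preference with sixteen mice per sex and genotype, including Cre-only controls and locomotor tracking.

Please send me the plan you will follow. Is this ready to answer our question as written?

Before taking this on, I want to work out everywhere the deletion could end up. Cre can recombine a floxed allele in a parent's germline, leaving offspring with a deletion throughout the body. Genotyping ear punches for the deleted allele already catches that, so those animals can be excluded. A shortened transcript could disguise successful deletion, but the probe targets the floxed exons, and the germline nulls establish its background.

Within the brain, the deletion records every cell that has ever expressed Cre, whereas Drd1 staining shows only its identity at ten weeks. Transient or ectopic transgene activity could therefore remove the gene from neighbouring D2 neurons while leaving the ear intact. Since the gene is expressed throughout the shell's medium spiny neurons, that matters directly. The planned scoring confirms loss only in Drd1-positive cells, so a selective knockout and one affecting both populations would pass equally well. I expect this driver to be mostly selective, but floxed alleles differ in their sensitivity to Cre, and your question depends on the neighbours being spared.

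The driver also acts in D1 cells outside the shell. That would undermine a claim about the shell specifically, but you are asking about D1 neurons, so I see no need for viral targeting. Cre-only controls cover transgene effects, counterbalancing handles chamber bias, and tracking should expose locomotor differences that distort preference.

I am fairly sure the plan needs one addition, because it currently risks crediting D1 neurons with a broader deletion. I will breed, genotype, section and stain as written. In the same images, I will also score target signal in Drd1-negative cells with medium spiny neuron nuclear morphology, comparing conditionals with Cre-negative littermates and nulls. If Drd1-positive cells fall to near null levels while those neighbours retain control levels, I will run place preference as designed. If both populations lose signal, I will hold the behavioural work, since those mice could not answer your question.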